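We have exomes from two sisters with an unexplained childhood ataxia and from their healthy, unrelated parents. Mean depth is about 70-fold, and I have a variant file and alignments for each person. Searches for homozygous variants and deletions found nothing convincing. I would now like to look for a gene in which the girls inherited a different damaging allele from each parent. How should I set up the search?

Variant callers sometimes report a true carrier as homozygous reference, particularly beside homopolymers and other repeats. If you demand one paternal call and one maternal call, a miss in either parent silently removes the gene. Let the sisters define your list.

1. Across all genes, including those with no disease association, find those where both girls share at least two rare heterozygous coding or splice-region variants.
2. Only then label each variant as called in the father, mother, both or neither. Rank pairs with one from each parent first, and keep pairs with unassigned variants.
3. At every unassigned site, open all four alignments, whatever the genotype quality. Compare alternate reads, depth, strand balance and nearby indels. Parental reads resembling the daughters' support inheritance, while thin coverage settles nothing. The same signal in unrelated exomes suggests an artifact.
4. Reject a pair on inheritance only when the reads justify it, as when a healthy parent clearly carries both variants and penetrance is complete.
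5. Confirm survivors by Sanger sequencing the family, and test suspected splice effects in RNA.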